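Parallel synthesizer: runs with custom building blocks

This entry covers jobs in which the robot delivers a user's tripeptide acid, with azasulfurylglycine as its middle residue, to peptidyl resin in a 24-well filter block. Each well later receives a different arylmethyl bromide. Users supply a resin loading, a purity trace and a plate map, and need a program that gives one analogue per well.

1. Have the sulfonyl-bound hydrazide nitrogen Fmoc-protected beforehand. Otherwise activation can deliver mainly the first residue to every well. Treat the Alloc tripeptide tert-butyl ester with Fmoc-OSu/sodium carbonate (1.2/1.4 equivalents) in aqueous dioxane (0 °C, 1 hour; room temperature, 18 hours), then purify.
2. Unmask the acid offline (1:1 TFA/dichloromethane, 1.5 hours).
3. Program acid/DIC/HOBt (1.25 equivalents each, DMF, 18 hours), followed by acetic anhydride, so capping happens while the nitrogen is blocked.
4. Pause for cleavage and LC-MS, because precedent is narrow and color tests miss deletion. Short chains fall below the unsubstituted target by 94 Da plus the fragment's C-terminal residue.
5. Expose the alkylation site with 20% piperidine/DMF (twice, 30 minutes). Alloc keeps the N-terminus covered.
6. Dispense bromide and 40% aqueous tetraethylammonium hydroxide (3 equivalents each, DMF, 18 hours). Recheck masses, since dialkylation occurs.
7. Detach Alloc with Pd(PPh3)4/dimethylbarbituric acid (0.2/7 equivalents, 3:2 dichloromethane/DMF, twice, 2 hours). Flush with 0.5% sodium diethyldithiocarbamate to clear palladium before extension.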